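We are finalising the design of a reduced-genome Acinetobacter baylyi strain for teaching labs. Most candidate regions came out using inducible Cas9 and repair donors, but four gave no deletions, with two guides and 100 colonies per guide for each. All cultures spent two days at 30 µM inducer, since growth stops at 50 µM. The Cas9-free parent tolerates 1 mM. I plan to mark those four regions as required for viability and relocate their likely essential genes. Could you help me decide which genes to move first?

Hold off on moving genes, because you have not yet shown that these regions are required. Your zeros only bound each frequency below about 3% at 30 µM. A dispensable region could give the same result if its guides were weak and Cas9 scarce.

You can go above 50 µM, since cells need only survive induction briefly. Grow each strain uninduced with selection, wash, and give 250 µM, five times the arresting level, for one generation. Drop selection for markers lost in repair and recover on inducer-free plates. Screen about 300 colonies per guide, enough for a 95% chance at 1%, and confirm by PCR from outside the homology arms and by sequencing.

This approach has only modest support, so first compare a few doses with uninduced and 30 µM controls, recording survival and confirmed deletions. Include a guide that already works.

Any region you cleanly delete needs no genes moved for viability on that medium. Mark the others as unresolved, since poor guides or limiting repair could still explain them, and test their essentiality independently.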